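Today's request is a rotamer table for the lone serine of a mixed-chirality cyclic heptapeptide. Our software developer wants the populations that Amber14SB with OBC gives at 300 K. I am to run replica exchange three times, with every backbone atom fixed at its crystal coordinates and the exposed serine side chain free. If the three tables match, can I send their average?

Matching repeats mislead when a peptide ring has to find its own fold: its torsions are coupled, and every run can stall behind one barrier in a non-native basin. That is when I would pool samplers and force fields. Here the backbone is fixed, so neither trapping nor solvent bias can select a wrong fold. What remains is a small exposed side chain that rotates readily, and the requested numbers belong to one specified model. I'll run the three repeats and send their mean 300 K populations.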